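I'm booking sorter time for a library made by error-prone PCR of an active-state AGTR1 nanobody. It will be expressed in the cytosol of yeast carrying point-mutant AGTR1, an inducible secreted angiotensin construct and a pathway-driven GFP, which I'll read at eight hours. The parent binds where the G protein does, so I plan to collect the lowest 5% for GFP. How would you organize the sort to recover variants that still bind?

Hold off on that low gate. In this system, known cytosolic active-state nanobodies increase agonist-driven output about two- to tenfold or more, while unstimulated output stays put. Your bottom 5% could exclude the very variants you want.

First, put the parent and an irrelevant nanobody into separate cultures of your strain, in the library vector. Compare GFP per cell density at zero, intermediate and full agonist production.

If the parent is brighter, collect bright cells at the level giving the clearest separation, with a gate wide enough for twofold gains. Then re-sort without agonist for baseline cells. That sequence comes from single-clone behavior, and its yield from a library remains to be seen.

If the parent is dimmer, use your low gate and exclude cells that have lost receptor or reporter. If there's no difference, verify nanobody expression and the agonist response, then save both tails in separate tubes.

Retest the recovered clones, and keep those with a reproducible effect that spare an unrelated receptor and increase AGTR1's agonist affinity.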